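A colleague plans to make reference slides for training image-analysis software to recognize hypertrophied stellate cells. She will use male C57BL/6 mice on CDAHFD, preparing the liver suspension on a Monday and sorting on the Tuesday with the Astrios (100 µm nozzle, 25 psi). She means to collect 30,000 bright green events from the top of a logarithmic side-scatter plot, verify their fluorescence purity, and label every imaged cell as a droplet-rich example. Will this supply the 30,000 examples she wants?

It will not. Most cells from that gate will be opaque under phase contrast, with fluorescence spread through the cytoplasm and no distinct droplets. About a quarter will be intact, where medium scatter would give about half. Since both are bright green, her purity test would approve a largely mislabelled training set. She should revise the procedure as follows.

1. Do the dissociation, gradient and sort all on Monday, because spreading them over two days kills more cells.
2. Gate singlets and plot green fluorescence (488 nm excitation, 513/26 filter) against side scatter. Start with 561 nm scatter, which is meant to avoid droplet fluorescence but has no proven advantage over 488 nm.
3. Switch to linear scatter. By eye, this seems to spread the population and expose bright, low-scatter cells that a logarithmic gate can miss.
4. Sort a test sample from each band. Score intact and opaque cells with trypan blue in these and in an aliquot saved before sorting.
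5. Count the cells delivered, which will be fewer than the events. Recovery above 60% is an informal sign of a good preparation.
6. Divide 30,000 by recovery and by the intact fraction, which changes a lot between preparations. At 60% recovery and a little over half intact, she needs about 90,000 events.
7. Image promptly, as the opaque proportion climbs in culture, and label cells individually, because even the medium band contains many opaque ones.

Why do the cells look opaque? The cause is unresolved. Death or damage is most likely, but they might be opaque before they reach the sorter, and might even be living. If opacity shows up only afterwards, gentler sorting is worth trying. Dead opaque cells in the starting aliquot would suggest trying gentler isolation, while viable ones should be collected separately.

She can choose her gate without knowing the cause. She should cap scatter if the medium test sample is clearly the more intact, accepting the loss of some good cells, and otherwise collect everything bright.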